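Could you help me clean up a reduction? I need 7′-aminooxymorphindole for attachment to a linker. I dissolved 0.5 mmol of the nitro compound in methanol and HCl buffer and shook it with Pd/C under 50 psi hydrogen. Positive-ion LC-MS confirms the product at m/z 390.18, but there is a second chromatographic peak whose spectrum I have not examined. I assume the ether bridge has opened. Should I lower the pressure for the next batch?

The HCl buffer stands out, because it puts a chlorine source alongside an electron-rich phenol. Even under hydrogen, a phenolic morphinan can give a monochlorinated amine, and lowering the pressure leaves that source in place. This is known only qualitatively for one close relative, so identify your peak first.

1. Open its spectrum. Bridge opening would give 392.20. Chlorination adds 33.96, giving 424.14 with a coeluting 426.14 about one-third as strong. Use the positive-ion data, since a chloride adduct of your product gives the same nominal pair in negative mode.

2. If you find that pair, rerun the hydrogenation with acetic acid in place of HCl. This is the change that matters most. Start from the free base so that the salt does not bring chloride back, and check the new crude in the same way.

3. Remove any chlorinated amine from this batch, because it can also react with your linker.

4. If you need its position, take a proton NMR spectrum of the isolated impurity. Substitution at C-1 or C-2, the probable sites, should leave a singlet integrating to one proton in place of the two near 6.6–6.7 ppm.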